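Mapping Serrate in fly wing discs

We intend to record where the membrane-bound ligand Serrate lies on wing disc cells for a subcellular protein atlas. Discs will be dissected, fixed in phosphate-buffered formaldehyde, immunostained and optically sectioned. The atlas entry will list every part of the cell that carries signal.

1. Fix half the discs as usual and half in PEM fixative, which stabilizes the cytoskeleton. In purple sea urchins, PEM reveals most dorsal Ephrin staining on basal threads. Limited evidence shows routine fixatives missing them even though the right tissue stains.
2. Counterstain with phalloidin, because such threads contain actin.
3. Image the basal surfaces at matching settings. The urchin effect is not established for Serrate, so check before listing cell bodies alone.
4. If both halves show Serrate on threads, stay with the usual fixative. If only the PEM half does, use PEM for the atlas.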